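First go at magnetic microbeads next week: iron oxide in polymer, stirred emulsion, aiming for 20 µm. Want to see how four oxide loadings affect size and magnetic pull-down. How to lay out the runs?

I'd make twelve batches over three days, with all four loadings each day in a fresh random order. That gives three independent replicates and keeps daily variation from looking like a loading effect. Try 5, 10, 20 and 30% oxide by mass of total solids, and add one oxide-free batch as a blank.

Spend a day beforehand on two or three pilots at a middle loading to find the speed that gives 20 µm. Assuming solvent evaporation, start with 5% w/v polymer in dichloromethane, ten volumes of 1 to 2% PVA and overhead stirring at 800 to 1,200 rpm. Use oleic acid coated oxide, since bare oxide tends to clump and escape into the water. Sonicate it into the organic phase just before emulsifying, and avoid magnetic stir bars, which collect it. Try the highest loading once too, as it is the likeliest to fail.

Then fix the speed, vessel, impeller height, volumes, polymer concentration and temperature, and use one PVA stock throughout. Keep to the stirrer you piloted on, since another may not mix the same at the same setting. Size about 300 beads per batch by microscopy, recording the median and spread. Wash by centrifugation, because magnetic washing would discard the weak beads and bias your comparison.

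For pull-down, keep the tube, magnet position and bead mass concentration the same, and time how long turbidity takes to fall by 90%. Include a run without the magnet, since 20 µm beads settle noticeably. Measure actual oxide content by TGA or ashing if you can.

Plot each batch as one point against loading. Larger beads pull down faster at the same oxide content, so if size shifts much, compare a common sieve fraction. If material is tight, two complete days will still show a strong trend.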